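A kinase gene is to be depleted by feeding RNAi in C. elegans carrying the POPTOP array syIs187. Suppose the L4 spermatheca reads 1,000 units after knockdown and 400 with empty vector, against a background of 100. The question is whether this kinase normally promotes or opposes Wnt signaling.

1. Measured light is background plus reporter output. The fold change is therefore (1,000 − 100)/(400 − 100) = 3.

2. Calling the kinase an inhibitor assumes that output rises and falls with signaling. That assumption can fail here, since warmed temperature-sensitive mutants of the activator LIT-1 can also be two to three times brighter. A value of 3 thus fits either role.

3. Findings differ among labs, so the direction needs checking locally. Raise lit-1(ne1991) and wild-type reporter worms together for 48 hours at 15°C, then 24 hours at 23°C, with unshifted sets. Match stages, so that neither age nor warming explains a difference. Mutant-specific brightening disqualifies intensity alone, and dimming makes the conventional reading plausible. With no change, confirm inactivation and use another readout.

4. Reporter activation involves POP-1 and its coactivator SYS-1, whose depletion dims it roughly tenfold. Repeat the kinase knockdown with either reduced, placing both RNAi fragments in one vector. Losing the increase establishes dependence on that protein, but does not show that endogenous targets follow the array.

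5. LIT-1 drives POP-1 from nuclei, so localization offers separate evidence. Image GFP::POP-1 and LIT-1::GFP in the gonad, as whole-worm blots may miss local changes. Brighter POP-1 nuclei could mean less export or more expression.

6. Signaling controls fate, so count seam cells, normally 16 per side, as indirect evidence from another tissue. Treat mothers, weakening the RNAi if the gene is essential, because feeding from hatching can miss losses.

7. Both depletion and excess of LIT-1 lower counts, so counts need localization beside them. Divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, and near 1 means asymmetry is lost.

The supposed readings justify only "knockdown triples POPTOP." Leave the kinase unclassified until localization and fate agree.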